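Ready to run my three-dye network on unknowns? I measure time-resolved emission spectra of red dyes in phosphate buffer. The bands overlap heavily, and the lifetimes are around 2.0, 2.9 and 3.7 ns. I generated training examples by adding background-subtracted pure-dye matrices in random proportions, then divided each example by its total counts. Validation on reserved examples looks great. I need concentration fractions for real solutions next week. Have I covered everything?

**Accepted answer:** I would change the division by total counts. It preserves the relative heights of your wavelength channels, so your model may be identifying dyes by minute spectral differences. Physical mixtures depart slightly from calculated ones, and whichever dye that departure resembles gets extra credit. Your reserved examples contain no such departures, so their score cannot reassure you.

Retrain with input(λ,t) = counts(λ,t)/peak(λ), taking the peaks separately for each matrix. With traces cropped to begin at their maxima, all should start near 1, leaving lifetime differences to carry the prediction. Beforehand, delete low-count channels whose fitted lifetimes jump around between replicates. Use one channel list and the same formula for training examples and unknowns.

Apply the formula after adding the pure matrices, which should be per unit concentration, equally exposed, and measured in your buffer. Otherwise your labels won't represent concentration fractions.

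Then challenge the old and new models with solutions you mixed yourself, since the benefit isn't established across instruments. Brightness-corrected lifetime phasors provide a useful second opinion.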